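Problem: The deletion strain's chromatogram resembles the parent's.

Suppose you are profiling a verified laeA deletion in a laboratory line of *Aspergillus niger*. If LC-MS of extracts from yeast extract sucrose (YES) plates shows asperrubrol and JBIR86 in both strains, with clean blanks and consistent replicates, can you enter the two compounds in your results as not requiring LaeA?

Explanation: YES can conceal LaeA dependence. Mutants in the N402 lineage make both compounds on YES but little or none on Czapek yeast autolysate (CYA) agar. Why this happens is unresolved. Repeating the YES run cannot tell you what happens on another medium.

Action:

1. Grow parent and mutant in triplicate on CYA and YES for seven days at 25 °C in darkness. If your line is outside the N402 lineage, this pairing is a test, and CYA may not be the revealing medium.
2. Add liquid nitrate minimal medium if you can. In N402 derivatives it shows the asperrubrol loss but misses JBIR86.
3. Check that the parent makes each compound, then calculate mutant-to-parent peak ratios within each medium. A detectable peak may still be reduced.
4. Measure pH at harvest. If the strains differ, repeat on buffered medium before claiming direct regulation.

Decision: Enter a clear, replicated loss confirmed by complementation as dependence on that medium. Enter independence only for compounds unchanged on at least two contrasting media, and name those media.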